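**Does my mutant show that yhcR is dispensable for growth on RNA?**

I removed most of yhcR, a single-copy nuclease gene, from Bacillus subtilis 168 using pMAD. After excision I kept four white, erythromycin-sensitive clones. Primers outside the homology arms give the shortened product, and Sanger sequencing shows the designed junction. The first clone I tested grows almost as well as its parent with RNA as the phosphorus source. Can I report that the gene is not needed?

**Best answer**

All your evidence concerns either the native locus or the vector's markers, so none of it shows that yhcR has left the genome. During pMAD construction, a clone can acquire a copy of the target elsewhere, even when its parent had only one. If expressed, that copy could support nearly normal growth.

Colony-purify all four candidates and design two primers lying wholly inside the deleted sequence. Keep clear of the homology arms, retained coding ends and anything shared with paralogs. Run this PCR on each candidate, on parental DNA and without template. Amplify an unrelated locus from the same candidate preparations, and confirm plasmid loss with backbone primers.

Accept clones that lack the internal and backbone products, provided the positive controls amplify and the no-template lane is blank. An internal band suggests a displaced copy, mixed culture or contamination. Restreak, retest fresh DNA and discard persistent positives. Then repeat the growth experiment.

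Such copies have been described only briefly, with no frequency or proof of expression, so your result may well hold.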